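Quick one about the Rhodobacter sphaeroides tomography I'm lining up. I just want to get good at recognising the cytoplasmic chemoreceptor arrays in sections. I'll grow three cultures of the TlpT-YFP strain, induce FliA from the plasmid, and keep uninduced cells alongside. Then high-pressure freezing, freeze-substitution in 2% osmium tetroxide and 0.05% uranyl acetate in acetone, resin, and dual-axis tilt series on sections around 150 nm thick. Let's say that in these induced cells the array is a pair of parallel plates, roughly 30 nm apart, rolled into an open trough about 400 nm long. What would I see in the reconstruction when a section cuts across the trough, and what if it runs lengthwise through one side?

Your section is thinner than the trough is long, so each tomogram will usually hold only part of an array. A transverse section contains about 150 nm of its 400 nm length, with much the same profile repeating through that depth. A lengthwise section can contain the whole length but only part of the curve.

The first thing I would consider is whether spacing in resin matches spacing in the living cell. Substitution and embedding can shrink material, cutting compresses it, and the beam thins the section, often by tens of percent. These distortions depend on direction, so they will not cancel between differently oriented arrays. They could flatten an arc or narrow the gap, but merging plates 30 nm apart would take far more distortion than is likely.

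Orientation also affects visibility. Dual-axis tilting reduces the missing information but still blurs plates lying flat in the section. In both cuts you describe, the relevant walls are largely edge-on, which is the favourable case. Your uninduced cells are a useful visual reference, although they may have smaller native arrays and so should not be treated as array-free.

Across the trough, expect two nested, concentric dark arcs, like a double C or U, roughly 30 nm apart and open on the same side. They should persist as you step through the slices, drifting sideways if the cut is oblique. Lengthwise through one side, expect two roughly straight parallel lines up to about 400 nm long, with similar spacing where you cut the wall squarely. The gap will look wider and fuzzier where the wall curves obliquely through the slice, and a grazing, face-on cut will give an indistinct patch. A lengthwise slice through both sides would give two pairs of lines. Use the paired plates as your recognition feature, since this preparation is unlikely to show the hexagonal receptor lattice.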